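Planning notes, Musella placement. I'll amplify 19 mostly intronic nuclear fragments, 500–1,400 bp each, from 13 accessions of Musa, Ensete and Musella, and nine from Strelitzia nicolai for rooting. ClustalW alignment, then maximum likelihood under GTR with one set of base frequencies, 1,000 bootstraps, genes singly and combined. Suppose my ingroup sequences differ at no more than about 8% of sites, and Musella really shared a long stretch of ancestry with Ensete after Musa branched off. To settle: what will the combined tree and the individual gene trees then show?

Using one set of base frequencies assumes similar composition across lineages, so could shared AT richness pull the wrong taxa together? At no more than 8% divergence, GC content could differ by eight points only if every difference ran the same way. With changes going both ways, a point or two is a more realistic rough estimate. That is far too little to outweigh the substitutions accumulated along a long shared branch. Strelitzia is more distant, but that same long internal branch should keep the root from falling between Ensete and Musella. The model is adequate here.

I expect the combined tree to unite Musella with Ensete, sister to Musa, with bootstrap support at or near 100%. Most individual gene trees should show the same split, since long shared ancestry leaves little room for incomplete lineage sorting. Shorter or less variable fragments may give weaker support or leave it unresolved, but strongly supported conflict should be rare. The nine fragments with Strelitzia will give rooted trees, and the other ten should show the matching unrooted split.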